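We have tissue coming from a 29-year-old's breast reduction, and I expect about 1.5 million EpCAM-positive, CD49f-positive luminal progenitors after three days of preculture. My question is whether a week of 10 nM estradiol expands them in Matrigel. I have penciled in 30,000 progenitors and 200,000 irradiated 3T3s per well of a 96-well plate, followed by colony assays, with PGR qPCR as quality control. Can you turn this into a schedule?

Change the seeding to 50,000 progenitors and no 3T3s. That density should sustain them, while feeders would lift your vehicle baseline almost as far as estradiol would, concealing the response.

On day 0, plate an input colony assay and seed the gels in phenol red-free SF7 with 100 µg/mL bovine pituitary extract. On day 7, drop the extract and start vehicle or estradiol, each with and without 500 nM fulvestrant. On day 14, dissociate, count and assay colonies on feeders. Calculate colonies per epithelial cell plated, and multiply by cells recovered to compare progenitor yield with input.

Broaden your quality control to PGR, GREB1, H19 and ESR1. Give spare gels 48 hours in 5% charcoal-stripped serum medium, then 24 hours of hormone or vehicle. RNA from the last treatment day may also help. Expect PGR to rise, but do not fail the preparation solely for unresponsive PGR and TFF1.

The evidence is slim and inconsistent between groups, so use leftover cells to repeat the arms with feeders at matched epithelial density.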